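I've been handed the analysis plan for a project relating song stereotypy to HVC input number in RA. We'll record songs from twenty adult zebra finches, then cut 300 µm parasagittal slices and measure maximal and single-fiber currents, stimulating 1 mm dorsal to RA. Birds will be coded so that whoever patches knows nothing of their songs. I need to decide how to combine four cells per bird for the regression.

Experimenter bias is the first thing people will ask about, but the coding takes care of it.

What bothers me is that each individual's score will rest on one or two thin samples through a bundle of fibers. If the bundle runs askew to the cut, part of it is disconnected, and every measurement from that sample shares the deficit. Averaging four cells won't remove it. I could end up ranking birds by how many HVC axons escaped the blade, and miss a real relationship with song.

So the cutting has to be fixed before the statistics. HVC and RA being equally far lateral is no guarantee about the axons between them. Flat parasagittal slices are said to lose connections that an oblique cut spares, probably because the tract exits the slice. I'll ask for each hemisphere to go on a ramp of about 26°, dorsal side down. That advice is thinly documented, so we'll first compare ramped and flat halves from pilot birds. I'll look for higher maximal evoked currents with unchanged single-fiber currents, adjusting the angle if necessary. With one plane chosen for all twenty birds, I'll use one mean count per bird and label it a lower bound.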